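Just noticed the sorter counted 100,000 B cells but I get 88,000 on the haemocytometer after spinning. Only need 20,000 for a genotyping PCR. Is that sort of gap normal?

Yes, that's normal, and 88% recovery after a sort and spin is good. Sorters count events they intend to deposit, a few cells are lost to the tube wall or supernatant, and a haemocytometer count of around 100 cells carries roughly 10% sampling error anyway.

You have over four times what you need, so go ahead. Take about a quarter of the suspension for the PCR, and freeze the rest as a pellet at −20 or −80 °C in case you need a repeat.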